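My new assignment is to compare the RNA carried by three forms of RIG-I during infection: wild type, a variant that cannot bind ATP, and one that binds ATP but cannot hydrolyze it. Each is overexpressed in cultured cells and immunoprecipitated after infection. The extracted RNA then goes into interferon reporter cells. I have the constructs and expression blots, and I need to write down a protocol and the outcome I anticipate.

The question that matters most is what each protein ends up holding inside a cell. Hydrolysis clears RIG-I from host duplexes, while triphosphate ends keep it on viral RNA. Without hydrolysis, it apparently gets stuck on plentiful host RNA, leaving little protein for viral ligands. So I anticipate near-background activity from that variant's RNA and clear activity from wild type's. Dividing the wild-type signal by the increase in yield would badly understate the gap, because it assumes viral capture is preserved.

The ATP-binding defect is a separate case. A variant such as K270I cannot signal, but its RNA should stimulate about as well as wild type's.

My protocol will run as follows.

1. I will set background using an irrelevant protein and an RNA-binding mutant, both pulled down from infected cells.
2. I will measure recovered RNA and protein. Y is the variant's RNA per protein divided by the wild-type value.
3. I will compare 28S:18S ratios between inputs and pulldowns, since selective 28S enrichment suggests trapping on ribosomes.
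4. I will transfect equal masses, starting near 250 ng per well in 24-well plates. Reading background-subtracted signals against a wild-type dilution series gives A, the equivalent wild-type mass divided by the mass transfected.
5. I will calculate A × Y. A value near one fits dilution, and a much lower value means stimulatory RNA was lost. A signal at background gets only an upper bound.
6. I will quantify viral RNA in inputs and pulldowns, because a constitutively signaling variant might suppress the infection itself. I will also mix variant and wild-type RNA to look for inhibition of the reporter.

Those last checks matter because competition is an inference. The expectation also rests on overexpression in HEK 293T cells, so I would test endogenous levels separately.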